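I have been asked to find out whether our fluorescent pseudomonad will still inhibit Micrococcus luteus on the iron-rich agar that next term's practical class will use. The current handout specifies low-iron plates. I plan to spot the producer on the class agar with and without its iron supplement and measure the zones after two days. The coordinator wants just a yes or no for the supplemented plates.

Zones can disappear on iron-rich agar because iron represses pyoverdine synthesis, along with any activity that depends on it. That becomes a trap when someone uses the disappearance to name pyoverdine as the inhibitor, a claim that needs purified compound.

My job, though, is only to learn whether inhibition survives the supplement, and adding iron answers that directly, whichever molecule is responsible. I will run replicate plates with matched inocula, use the low-iron set as my positive control, and tell the coordinator whether the zones persist.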